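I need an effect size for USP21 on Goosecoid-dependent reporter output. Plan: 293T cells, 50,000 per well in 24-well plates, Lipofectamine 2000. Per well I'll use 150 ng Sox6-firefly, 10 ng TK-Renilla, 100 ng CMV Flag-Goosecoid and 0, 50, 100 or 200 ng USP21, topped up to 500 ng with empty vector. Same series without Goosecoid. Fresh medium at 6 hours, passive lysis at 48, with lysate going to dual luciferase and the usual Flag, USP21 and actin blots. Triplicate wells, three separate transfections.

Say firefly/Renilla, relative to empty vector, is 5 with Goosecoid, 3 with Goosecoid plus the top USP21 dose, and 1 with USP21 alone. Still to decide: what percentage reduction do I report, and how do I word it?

The fall from 5 to 3 is a 40% reduction in total normalized signal. One unit is present without Goosecoid, so the Goosecoid-dependent part falls from 4 to 2, which is 50%.

This reading would mislead if USP21 shifted the ratio by itself, for example by raising TK-Renilla. USP21 alone gives 1, however, so a general effect on the ratio is unlikely and the same baseline applies to both conditions. The planned Flag blot will show whether Goosecoid abundance changes, which bears on mechanism but leaves the arithmetic intact.

I'll report 50%, calculated within each transfection against its matching controls and summarized as the mean and spread of the three experiments. The wording will be: “USP21 (200 ng) reduced the Goosecoid-dependent increase in Sox6 reporter activity by 50%, from fivefold to threefold relative to empty vector, without changing basal activity.”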